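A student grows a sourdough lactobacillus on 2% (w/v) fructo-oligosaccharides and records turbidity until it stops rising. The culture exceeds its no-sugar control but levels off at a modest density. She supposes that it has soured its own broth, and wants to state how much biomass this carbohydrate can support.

Let Y(c) be blank-corrected final OD at concentration c. If sugar limits growth until acid imposes a ceiling K, then Y(c) = min(ac, K), where a is yield per unit sugar. This function never decreases. Yet oligosaccharide yields can decrease, losing nearly half by 2%, although evidence across organisms is thin. One point cannot distinguish these shapes. She should therefore measure Y at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, changing nothing else, and report the independently confirmed maximum with its concentration. A simple acid ceiling would not explain a downturn.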